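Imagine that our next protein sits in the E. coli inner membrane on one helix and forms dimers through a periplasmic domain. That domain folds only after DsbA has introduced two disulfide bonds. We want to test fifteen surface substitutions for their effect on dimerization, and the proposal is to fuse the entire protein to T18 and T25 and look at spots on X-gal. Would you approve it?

You should. You may be thinking of E. coli MreC, where the whole protein keeps a strong two-hybrid signal for some mutants that lose it as separate domains. There we cut off the anchor and hunt for candidates in the cytoplasm. But that comparison depends on having a wild-type domain that works in the cytoplasm.

Look again at how today's protein folds. It needs two disulfides, DsbA operates in the periplasm, and the cytoplasm of our reporter strain is reducing. Move this domain inside and you take away what it needs to fold, before you have made a single mutation. White spots would say nothing about the dimer surface.

So leave the topology alone. Put the reporter fragments on the end that faces the cytoplasm, and make each substitution in both copies. Grow your BTH101 spots overnight at 30°C on selective plates with X-gal and IPTG, next to wild type and empty vectors, and check protein levels for any that turn pale. Run all fifteen at full length, just as proposed.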